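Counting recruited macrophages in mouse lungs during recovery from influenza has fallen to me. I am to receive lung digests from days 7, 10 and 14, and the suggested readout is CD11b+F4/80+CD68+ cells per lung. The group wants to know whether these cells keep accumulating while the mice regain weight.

Before trusting that gate, I want to know how much of it is Ly6G+. In ear skin infected with one vaccinia strain, and perhaps others, Ly6C+Ly6G+ cells show F4/80 and CD68 staining on day 5 and accumulate after the monocytes. A rising "macrophage" curve there conceals a change of population. Whether influenza lung has the same overlap is something I'll have to measure.

I'll add Ly6G (1A8), Ly6C and a viability dye, take live CD11b+ singlets lacking CD19, CD90 and NK1.1, and separate them on Ly6C versus Ly6G. Fluorescence-minus-one and isotype controls will set the F4/80 and CD68 cutoffs. Siglec-F will help me set aside eosinophils and resident alveolar macrophages, as usual in lung.

At each harvest I'll calculate the Ly6G+ percentage of the live cells in the suggested gate. If it is negligible, that day's count is free of this problem. If it is sizeable, those cells get their own curve, labelled Ly6C+Ly6G+. Both antibodies are going into the panel for all three days.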